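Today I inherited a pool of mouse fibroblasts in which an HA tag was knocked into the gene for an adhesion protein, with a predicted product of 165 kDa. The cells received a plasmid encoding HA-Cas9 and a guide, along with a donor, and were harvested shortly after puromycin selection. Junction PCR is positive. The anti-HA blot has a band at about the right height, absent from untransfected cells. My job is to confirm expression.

Cas9 also carries HA here, runs around 160–170 kDa and may still be present. Untransfected cells cannot expose that, and PCR cannot identify a band. I need cells given the same Cas9 without donor, harvested alongside and visibly expressing it. I will run a long gel, image everything and probe for Cas9 too. A presumed 95 kDa fragment can occur in malaria parasites, but I cannot assume that pattern in fibroblasts. Only a band missing from both controls counts. If the two proteins comigrate, I need a target-specific antibody or a verified Cas9-free clone.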